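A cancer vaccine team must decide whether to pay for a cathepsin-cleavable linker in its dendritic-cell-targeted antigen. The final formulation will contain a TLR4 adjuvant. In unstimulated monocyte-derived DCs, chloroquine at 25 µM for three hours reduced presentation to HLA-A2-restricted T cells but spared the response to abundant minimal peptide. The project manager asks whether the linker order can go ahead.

**1. Do these data justify designing around endosomal proteases?**

They do not yet. Chloroquine itself can deplete surface HLA-A2, and abundant peptide may stimulate fully despite that. The team could buy a linker for a pathway its antigen barely uses.

**2. Which measurement should precede the order?**

The depletion is not well established, so the team should stain its own identically treated cells for HLA-A2. After subtracting background, it should calculate each donor's drug-to-vehicle ratio. A fall leaves the mechanism ambiguous. A ratio near one, with preserved responses to peptide diluted to match the vaccine's signal, makes this explanation unlikely.

**3. Which experiment should guide the design?**

The team should compare epoxomicin, MG132 and a cathepsin S inhibitor with and without adjuvant given alongside antigen, verifying HLA-A2 and viability throughout. TLR4 stimulation can bring the proteasome into play, so the adjuvanted arm governs this product. Cathepsin S dependence there supports trying the linker. Sensitivity to both proteasome inhibitors, confirmed by TAP blockade, means the design must also preserve access to the cytosol.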